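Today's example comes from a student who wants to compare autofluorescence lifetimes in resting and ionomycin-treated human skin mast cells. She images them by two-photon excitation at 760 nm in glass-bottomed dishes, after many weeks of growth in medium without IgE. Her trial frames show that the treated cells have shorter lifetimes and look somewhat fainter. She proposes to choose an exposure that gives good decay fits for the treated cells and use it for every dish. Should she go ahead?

Yes, she should. You would worry if she were taking those settings into living human dermis, where the brightness order flips and long-lifetime cells, nearly three times dimmer, are easily missed. But her cells are unsensitized cultures, and she is measuring them in the dish. There, resting cells are about 1.4 times brighter than ionomycin-treated ones, so she has already picked the limiting group. She keeps power fixed, multiplies her trial exposure by the photons required divided by the photons a treated cell gave, and uses that time throughout.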